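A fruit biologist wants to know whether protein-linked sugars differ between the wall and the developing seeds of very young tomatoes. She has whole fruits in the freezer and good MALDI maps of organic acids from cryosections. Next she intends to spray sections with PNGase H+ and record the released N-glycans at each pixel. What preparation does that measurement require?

A glycan is detected only if its protein stays in place, the enzyme reaches and cleaves it, and the product ionizes. Roughly:

Signal ∝ abundance × retention × accessibility × cleavage × ionization.

Any factor near zero erases the image. Organic acids need no washing or digestion, so their success says little about the middle three.

Retention calls for crosslinking. Unfixed plant cryosections can give no glycans, plausibly because proteins wash out or become inaccessible on dehydration. Therefore, fix the fruits in 10% formalin for 24 hours, embed in paraffin and cut at 7 µm. This choice matters most.

Accessibility then requires loosening the fixed tissue. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3.

Cleavage peaks near pH 2.6. The customary water exchange would remove the acid, so desiccate directly, spray the enzyme and incubate humid at 37°C for two hours. Finally, apply CHCA matrix for ionization.

The explanation for frozen-tissue failure is untested, the limited evidence concerns nodules, and laboratories differ in their results. Verify that one tomato section yields xylosylated and core-fucosylated glycans first.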